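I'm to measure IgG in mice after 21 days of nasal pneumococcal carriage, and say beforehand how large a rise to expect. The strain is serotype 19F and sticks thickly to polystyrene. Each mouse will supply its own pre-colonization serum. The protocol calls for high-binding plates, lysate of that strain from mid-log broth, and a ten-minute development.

Pre-existing antibody needn't confuse things, since every animal has its own baseline.

What nags me is that the cells on the plate will have led a different life from the cells in the animal. Growth state changes what a cell makes, and antibodies can't register against something scarcely present. Here the immune system sees attached clumps, and I'd be questioning it with dispersed, fast-growing cells. I expect a modest rise, which I could mistake for a feeble response.

Carriage sera are known to react more strongly with biofilm lysate, probably owing to its different proteins, as long as the strain forms biofilms well. Ours sounds promising, and I'll confirm it with 0.1% crystal violet. There's no established conversion factor, so I have to measure the gap. I'll lyse washed 24-hour dish biofilms and mid-log cells identically, coat each at 2 µg/mL, and titrate all sera around 1:1,000 on both. Baselines should stay low on each. I won't call any mouse a nonresponder on the broth reading alone.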